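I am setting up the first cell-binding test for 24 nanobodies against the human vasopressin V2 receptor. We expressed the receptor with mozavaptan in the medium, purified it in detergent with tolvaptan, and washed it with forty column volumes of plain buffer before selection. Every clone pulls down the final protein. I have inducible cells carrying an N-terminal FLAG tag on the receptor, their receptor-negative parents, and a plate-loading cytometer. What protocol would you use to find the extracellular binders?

Put ligands into this first screen, above all tolvaptan. Some extracellular nanobodies grip receptor and drug together and bind empty receptor too weakly to stain. They can emerge even after thorough washing, although whether residual drug or detergent is responsible remains unsettled. In plain buffer they look just like intracellular binders.

1. Give each clone six conditions: vehicle, tolvaptan, mozavaptan, vasopressin, and two further antagonists of different sizes and substituents. Unfamiliar drugs occasionally reveal a binder. If space runs short, retain vehicle and tolvaptan. Mozavaptan cannot stand in for it, because a single functional group can decide binding.
2. Treat cells for 30 minutes at 4°C, starting with 10 µM ligand. Calculate occupancy as L/(L + Kd), where L is the concentration after the coming twofold dilution. Use more if it falls short of about 99%.
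3. Add one volume of nanobody for a final 250 nM and incubate for an hour.
4. Supplement the wash, secondary, and acquisition buffers with the matching ligand, typically at 5 µM. Otherwise, a dependent clone may fall off before you measure it.
5. Gate on FLAG-positive cells and run parental cells under every ligand condition. A signal five times background in any one condition is a sensible initial cutoff.
6. Call a hit ligand-independent if it stains regardless of drug, ligand-blocked if drug suppresses staining, or ligand-dependent if it requires drug. Leave complete negatives unassigned and examine them on permeabilized cells.
7. Verify dependent hits with binding curves in the presence and absence of their partner.
8. Pursue those hits as possible allosteric modulators. Titrate the partner antagonist against fixed vasopressin, with and without nanobody. Measure radioligand dissociation too, particularly for tight binders, because signaling assays can miss an effect.

The yield is hard to predict from the limited evidence. Expect fewer dependent hits if you did not enrich for extracellular binding and agonist competition.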